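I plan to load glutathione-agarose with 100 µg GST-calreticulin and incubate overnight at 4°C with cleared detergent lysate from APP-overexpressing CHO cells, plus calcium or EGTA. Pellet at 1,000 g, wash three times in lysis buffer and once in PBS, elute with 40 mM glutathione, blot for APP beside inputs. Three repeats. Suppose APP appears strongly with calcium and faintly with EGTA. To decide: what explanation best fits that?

Suppose the conclusion that APP associates with calreticulin proved wrong, despite equal inputs and three consistent repeats. The unseen step would be what actually retained APP, since no GST-only beads are included. Overexpressed APP could stick to abundant GST or agarose overnight. However, both arms contain the same tag, beads and lysate, so ordinary sticking should appear in both. It could explain the faint EGTA band, but to explain the strong band it would have to be markedly calcium-dependent. Neither GST nor agarose gives much reason to expect that, whereas calreticulin is a calcium-binding chaperone whose lectin domain is stabilised by calcium.

A second route is that calcium aggregates APP, or forms a precipitate in the PBS wash, and this material pellets with the beads. Yet the lysate is cleared, the spin is gentle, and the beads are washed repeatedly. Glutathione elution also favours material attached through the GST fusion and leaves most insoluble material behind, provided the 40 mM solution is adjusted to about pH 8. Aggregation is thus unlikely to supply most of the signal.

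Finally, the EGTA beads might yield less bait, which the inputs would not reveal. GST binding to glutathione needs no calcium, so a loss large enough to turn a strong band faint is unlikely. Staining the membrane for the fusion protein would show it readily.

The best explanation is that APP associates with calreticulin in a calcium-dependent manner, with the faint EGTA band representing residual binding or background. GST-only beads with calcium would be a useful confirmation and should retain little APP. Because the prey comes from lysate, the result does not establish direct contact or distinguish glycan recognition from polypeptide binding.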